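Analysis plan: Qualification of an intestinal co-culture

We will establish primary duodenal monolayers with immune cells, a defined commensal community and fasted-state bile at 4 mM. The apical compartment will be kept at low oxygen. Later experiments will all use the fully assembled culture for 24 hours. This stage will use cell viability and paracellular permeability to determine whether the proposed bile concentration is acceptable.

The important feature of this design is that bile and bacteria will share a low-oxygen compartment. Under those conditions, each can wreck a duodenal monolayer that stays healthy with both. An acceptance rule requiring each to be harmless could therefore reject a sound model.

To see whether our cells and community behave this way, one plate will carry 0 and 4 mM bile, each with and without bacteria, in triplicate at the final oxygen level. Combined wells will receive both simultaneously. We will assess Lucifer Yellow permeability and live/dead staining at 24 hours, as an apparently intact layer can be dead.

The primary comparison is between combined wells and wells with neither ingredient. It serves equally well whether the bacteria turn out to relieve cellular stress or merely to reduce the effective bile dose. Single-ingredient controls will be reported but cannot disqualify the concentration.

A shortfall on either measure will prompt titration at 0, 2, 4 and 8 mM in the assembled culture, with selection of the passing dose nearest 4 mM. A match on both will qualify 4 mM.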